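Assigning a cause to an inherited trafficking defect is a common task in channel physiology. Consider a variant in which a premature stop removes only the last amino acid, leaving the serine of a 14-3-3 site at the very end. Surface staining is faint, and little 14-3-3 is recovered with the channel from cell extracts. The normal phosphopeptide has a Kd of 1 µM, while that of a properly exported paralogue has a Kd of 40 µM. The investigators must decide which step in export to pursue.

Measure affinity and phosphorylation separately before naming the defective step. Recovery from extracts depends on both, and a terminal deletion can reduce each moderately while appearing to destroy the binding site.

Begin with a provisional Kd of 3 to 25 times that of the normal tail, here 3 to 25 µM. Because this rule derives from few sequences, verify it by titrating the synthetic variant phosphopeptide alongside the normal and paralogue peptides, using one isoform and one method.

The paralogue provides the decisive comparison. It shows that a 40 µM interaction can support export. If the variant binds at least that tightly, weaker binding is an insufficient explanation, and a project devoted solely to it would be misdirected.

Next, compare early time points in a kinase reaction, and quantify the phosphorylated fraction in cells on phosphate-affinity gels, including phosphatase-treated and serine-to-alanine controls. A low fraction directs attention to kinases and phosphatases. It also justifies testing COPI binding, since phosphate itself can block this retrieval coat and an unphosphorylated channel may be returned to the endoplasmic reticulum.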